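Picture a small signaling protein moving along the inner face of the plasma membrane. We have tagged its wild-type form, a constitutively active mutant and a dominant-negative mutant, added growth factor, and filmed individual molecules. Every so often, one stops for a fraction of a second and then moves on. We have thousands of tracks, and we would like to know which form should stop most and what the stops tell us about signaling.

You will be tempted to rank them by activity. But a molecule can stop by binding any slow partner, including its own activator. After EGF, the exchange factor SOS1 can be trapped about twice as much as the effector BRAF. Inactive KRAS S17N holds on to SOS1, which is probably why it can be trapped more than both oncogenic and wild-type KRAS.

So begin by listing each variant's partners, upstream as well as downstream, and track them under the same stimulation. Estimate trapping as Σ pᵢfᵢ: multiply the share of time in each free or bound state by that state's trapped fraction, and add. Take serum-starved or receptor-inhibited wild-type as your low reference.

Image below one molecule per square micrometer, before stimulation and at matched times afterward, since the wild-type response can be over in five minutes. With 33 ms frames, start with tracks of at least ten frames, a 50 nm radius and a five-frame minimum stay, and check these against your localization precision. Report trapped time over tracked time, event frequency and zone size. Separately, count molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for fluorophores fixed on glass.

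Now ask who is holding them. Compare zone-size distributions with each partner's. SOS1 zones tend to be only slightly larger than BRAF zones, so you cannot classify single events, and durations help little. Image in two colors, comparing area-normalized pair distances against an inert membrane protein, and measure GTP loading by pull-down. Heavy trapping with low loading and activator colocalization suggests unproductive upstream binding.

Among wild-type and oncogenic forms, trapping still broadly follows activation. The dominant-negative evidence is narrow, laboratories disagree, and the effect may need strong SOS1 recruitment. Check it in your own cells, and deplete SOS1 before you claim a cause.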